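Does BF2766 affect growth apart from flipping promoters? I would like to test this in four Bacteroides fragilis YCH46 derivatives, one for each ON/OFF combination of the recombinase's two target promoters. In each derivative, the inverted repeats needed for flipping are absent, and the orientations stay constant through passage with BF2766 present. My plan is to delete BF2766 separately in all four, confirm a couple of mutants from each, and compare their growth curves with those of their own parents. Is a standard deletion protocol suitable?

Yes, it is suitable, because each of your parents already has its orientations fixed.

Deleting BF2766 causes trouble when you start from wild-type YCH46 and rely on the deletion to capture the different promoter states. The enzyme is needed to flip both promoters, so its removal freezes them, and the mutants can all have the same ON/OFF combination. Someone who needs all four from that starting point should type independent deletion lineages, then seek any missing combinations by restoring the gene on a plasmid and letting the cells lose it.

Your promoters lack the repeats required for inversion. Every cell in a given parent has the same combination, and every deletion mutant will inherit it, whichever cell it comes from. Four parents therefore give you four combinations. Extra lineages would add no new states, and temporarily restoring the enzyme would have nothing to flip.

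Make the four deletions by your standard protocol, confirm them as usual, and run each mutant's growth curves beside those of its parent.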